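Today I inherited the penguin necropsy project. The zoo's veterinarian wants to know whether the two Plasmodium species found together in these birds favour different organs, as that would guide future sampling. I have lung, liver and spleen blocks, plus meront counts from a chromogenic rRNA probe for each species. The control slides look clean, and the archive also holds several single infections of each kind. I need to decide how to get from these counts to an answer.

Ordinarily I would divide each count by the pair's sum and compare organs, but that assumes both probes find their meronts equally well. Clean controls do not guarantee it. If one probe misses more in a spleen block, I could mistake that for the other species preferring spleen.

What I need most is a genus-wide count for every block, since losses may come and go. I will cut four consecutive thin sections for the first species probe, the genus probe, the second species probe, and haematoxylin and eosin. The single infections get the same treatment, and species density divided by genus density will give each probe's relative sensitivity.

Next I will count meronts per unit area in matching regions, ignoring blood stages, which sit inside vessels and are no bigger than blood cells. With species densities A and B and genus density G, I will tabulate A/G, B/G and the unassigned fraction, 1 − (A + B)/G, for each organ. Repeated genus sections will show the sampling noise.

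Where the sum matches G, I can use A/(A + B). Where it clearly overshoots, I will investigate cross-hybridization or faint genus staining. Where it undershoots, the first species holds between A/G and 1 − B/G, before sampling error, and predominates only if A/G is clearly above half. If a bird's lung and spleen ranges overlap, I cannot claim that their composition differs.

I will not split unassigned meronts proportionally. Dividing by the control sensitivities is acceptable only if they are stable across specimens and bring the sum into line with G. Failing that, I will keep the ranges and consider targeting another rRNA region. Blocks without a genus section support detection only.

This arithmetic has not been validated, and a third species or uneven genus detection would break it, so I will compare genus labelling with routine histology in the single infections. With infection timing and order unknown, I also cannot attribute any organ pattern to competition.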